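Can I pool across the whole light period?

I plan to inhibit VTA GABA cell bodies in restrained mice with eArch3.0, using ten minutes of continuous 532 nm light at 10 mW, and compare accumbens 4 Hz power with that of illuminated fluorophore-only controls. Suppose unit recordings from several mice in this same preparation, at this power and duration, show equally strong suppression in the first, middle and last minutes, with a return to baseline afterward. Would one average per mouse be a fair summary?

Best answer: Yes. The reason to hesitate would be that, with 10 mW over these cell bodies in restrained mice, the effect of eArch3.0 on accumbens oscillations wanes over one minute. An average that mixes a brief strong effect with a long weak one could understate what the neurons contribute. That is why eNpHR3.0, whose effect lasts 30 minutes, is the usual starting choice for sustained inhibition here.

Labs do not all get the same result, however, and the way to settle it for a particular setup is to record firing. The recordings you describe do exactly that. They match your preparation, power and duration, and suppression is as strong at the end as at the start. You have no loss of inhibition to correct.

You can proceed in the ordinary way:

1. Keep the vector, dose, expression time, fibers and wavelength the same as for the unit recordings, and measure 10 mW at the fiber tip.
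2. Check that the light-off firing used as your reference also comes from restraint, so that the comparison is within one behavioral state.
3. Record accumbens activity during restraint with the light off, and then through the ten minutes of illumination. Inhibiting these cells lowers power near 4 Hz during restraint but not in a familiar environment, so the state matters for this signal too.
4. Give the fluorophore-only mice identical restraint and light, which accounts for effects of illumination itself.
5. For each animal, calculate 100 × mean light-on power ÷ mean light-off power.
6. Compare those values between groups, counting each mouse once, and plot the time course alongside them.

A later change to longer sessions or another power would call for new unit recordings. For this ten-minute experiment, keep eArch3.0 and use one average per mouse.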